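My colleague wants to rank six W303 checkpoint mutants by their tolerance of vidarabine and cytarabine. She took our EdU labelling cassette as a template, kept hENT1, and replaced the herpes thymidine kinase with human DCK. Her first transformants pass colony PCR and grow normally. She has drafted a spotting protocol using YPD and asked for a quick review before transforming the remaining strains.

The cassette should carry human ADK alongside DCK, and hENT1 can go. Labelling strains make a transporter look essential, but with these two drugs the chief obstacle is conversion to the monophosphate. Her design leaves vidarabine to DCK, which handles it relatively poorly, and yeast's adenosine kinase will not usefully compensate. How much sensitivity she would lose is unmeasured, though her existing transformants would let her check.

The plates must change too. Native uptake suffices on defined medium with thiamine, adenine, uracil and leucine left out, and cannot be assumed on YPD. After integrating the kinases at LEU2, she will still need functional ADE2 and URA3.

She should then pilot each drug near 10–20 μM, watching threefold dilution spots for five days. A useful dose inhibits a Pol δ proofreading mutant carrying the cassette while sparing the engineered parent and a kinase-free strain. Before ranking the six mutants, she should confirm comparable kinase levels by blotting. Restoring hENT1 makes sense if expression is good and responses remain faint.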